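A Bacillus subtilis stress reporter gets halfway to its maximum in about twenty minutes with the energy-depleting compound CCCP. With mycophenolic acid it needs about three hours, probably because that drug acts indirectly. A first-hour measurement misses most of the response.

Similarly, a purified TANGO2-family protein can take hours to show the absorbance peak that signals heme binding, possibly because it prefers reduced heme to the oxidised form supplied. A prompt scan suggests that it cannot bind.

Both readings confuse "not yet" with "never".

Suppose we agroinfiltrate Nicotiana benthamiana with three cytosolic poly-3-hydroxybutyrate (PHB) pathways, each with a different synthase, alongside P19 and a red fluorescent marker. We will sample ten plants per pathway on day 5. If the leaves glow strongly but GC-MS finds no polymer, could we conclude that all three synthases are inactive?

Here too, one look timed for something fast would count delay as failure.

| Case | Sets the deadline | Arrives later |
|---|---|---|
| Bacteria | CCCP response | Mycophenolic acid response |
| Protein | Prompt binders | Heme peak |
| Leaves | Marker fluorescence | Polymer |

We could conclude nothing about inactivity, and might discard working synthases. Cytosolic PHB can be undetectable at peak expression, probably because it accumulates slowly. Re-infiltrate the same areas on day 5 with fresh cultures and harvest on day 13. Waiting alone is untested, so keep the second infiltration. Interpret negatives only once a reference construct exceeds pathway-free controls and the quantification limit.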